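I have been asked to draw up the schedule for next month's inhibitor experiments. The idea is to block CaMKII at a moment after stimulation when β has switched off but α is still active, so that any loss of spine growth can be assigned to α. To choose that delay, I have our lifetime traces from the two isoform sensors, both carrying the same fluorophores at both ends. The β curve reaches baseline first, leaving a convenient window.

The whole schedule assumes that native β switches off when its sensor does. Yet a tagging scheme that leaves α intact can disturb β assembly, and subunits without neighbours should lose the phosphorylation that keeps them active. The tags could have created my window. I would then inhibit both isoforms and credit everything to α. Rescaling the curves would not help.

Before booking slices, I will run each sensor's HEK293 lysate over Superose 6 with fluorescence detection, beside a singly tagged reference of that isoform. Excess late peak area, with intact protein on a denaturing gel, would indicate incomplete assembly. I will cross-check diffusion against a monomeric control and see whether removing the autophosphorylation site shortens each decay.

If β fails, I will try other linkers or untagged subunits, verify the size, and record again. That last step matters because the evidence comes from lysate and the neuronal effect is only inferred. If the window survives with assembled sensors, I can choose a delay. If it closes, we need a different experiment.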